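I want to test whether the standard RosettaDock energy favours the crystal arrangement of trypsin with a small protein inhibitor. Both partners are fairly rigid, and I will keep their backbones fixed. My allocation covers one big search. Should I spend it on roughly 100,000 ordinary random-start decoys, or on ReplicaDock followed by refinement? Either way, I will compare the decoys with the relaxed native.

A quick verdict from random starts could pass an energy that actually prefers a wrong binding mode. You place the native in its funnel yourself, whereas deeper rivals can stay almost unsampled even at that decoy count. Choose ReplicaDock, which reaches lower refined energies at similar cost.

Copy the entire protocol. Run four low-resolution trajectories of five million unbiased Monte Carlo steps, with three temperatures spanning bound to unbound states and about 25% exchange. Swap and save every 1,000 steps. Use an encounter constraint with an 8 Å gap, and cap the contact reward at −10 in two trajectories. Drop only the hottest level and poses with interchain_cen above 10.

Refine the rest, run 1,000 identical refinements of the unbound monomers superimposed on the crystal complex, and overlay interface energy against interface RMSD.

A clearly deeper, populated false funnel that survives bound backbones and equal refinement effort means failure. This search can miss basins too, so award a provisional pass if the unbound-backbone native stays lowest and trajectories sharing a cap setting agree. Report anything else as inconclusive.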